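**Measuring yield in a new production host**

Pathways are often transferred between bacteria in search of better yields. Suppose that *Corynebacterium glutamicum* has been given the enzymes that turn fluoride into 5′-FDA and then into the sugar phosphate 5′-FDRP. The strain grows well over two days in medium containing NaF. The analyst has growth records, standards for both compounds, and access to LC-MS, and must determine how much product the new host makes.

A yield must include the product in the spent medium. Sugar phosphates are customarily sought in cell extracts because charged molecules cross intact bilayers poorly. Yet fluoride-fed *Pseudomonas putida* retains very little 5′-FDRP, and most is found outside the cells. Fluoride can injure its membranes without disturbing the growth curve, although the contributions of leakage and export remain unknown. Extracts alone can thus make a productive strain appear inactive. This behavior is documented too narrowly to assume in *C. glutamicum*, which has a different envelope, so test it as follows.

1. Collect both supernatant and cells before fluoride addition and roughly 2, 24, and 48 hours afterward. Calibrate the supernatant assay in the submicromolar range. This step matters most, since no later correction can restore a discarded fraction.

2. Assay 5′-FDA and 5′-FDRP individually in each fraction. A precursor need not be located where its product is.

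3. Retain the liquid used to wash the cells. Add a known amount of standard to parallel pellets before extraction and determine the proportion recovered. Otherwise, processing losses will make the cells seem emptier than they are.

4. Convert each reading to an amount by multiplying concentration by volume and dividing by recovery, on a common culture volume. Sum the medium (M), wash (W), and pellet (P), and divide by dry weight for the yield. The proportion outside is M/(M + W + P). When P is too small to quantify, enter the quantification limit and state the proportion as a minimum.

5. After about a day, apply propidium iodide to producing and nonproducing cultures given NaF, equimolar NaCl, or neither. Express fluorescence relative to cell density. An increase confined to NaF points to fluoride damage.

6. Determine the proportion of a cytoplasmic marker found outside. Agreement with the product suggests lysis. A large excess of product suggests export, leakage of small molecules, or product degradation within cells.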